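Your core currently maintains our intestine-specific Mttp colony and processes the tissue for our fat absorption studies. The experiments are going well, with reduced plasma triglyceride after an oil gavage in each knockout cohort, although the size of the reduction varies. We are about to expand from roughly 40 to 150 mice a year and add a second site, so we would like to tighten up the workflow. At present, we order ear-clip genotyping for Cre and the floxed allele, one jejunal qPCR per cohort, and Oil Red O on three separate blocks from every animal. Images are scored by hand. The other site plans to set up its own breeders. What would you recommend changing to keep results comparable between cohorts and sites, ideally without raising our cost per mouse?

We'd recommend one breeding colony and a shared gavage protocol, funded by less histology.

1. Let us supply both sites, allowing two weeks' acclimatization. If separate breeding is necessary, start from our stock and refresh it regularly, since Villin-Cre lines can differ in how completely they delete.
2. Match diet, age, sex, fasting and oil dose, using littermate controls. We suggest a four-hour fast, 10 µL/g olive oil and bleeds at 0, 1, 2 and 4 hours.
3. Cut Oil Red O to one jejunal block at a fixed position and time after gavage, banking the others. Automate scoring after validating it against your existing slides.
4. Keep genotyping, but run batched Mttp qPCR on every knockout, since undeleted patches could keep absorbing fat and explain your varying effect. Patchiness differs between labs and alleles, so have us check a few knockouts by MTP staining before changing drivers.
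5. Assay triglycerides centrally with a shared plasma control.

Before expanding, split one cohort between sites to confirm agreement and cost per mouse.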